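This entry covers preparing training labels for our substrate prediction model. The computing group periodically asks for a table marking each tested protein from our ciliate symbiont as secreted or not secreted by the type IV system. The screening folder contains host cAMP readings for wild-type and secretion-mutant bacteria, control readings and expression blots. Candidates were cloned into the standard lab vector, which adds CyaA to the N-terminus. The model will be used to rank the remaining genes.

The usual shortcut is to label every expressed, cAMP-negative candidate as not secreted. This mislabels any substrate that needs CyaA on its C-terminus, so the model may learn which proteins tolerate our vector.

1. Withhold single-orientation negatives as inconclusive, because abundant, full-length fusions can still be undeliverable. Keep existing controlled positives.
2. Build candidate–CyaA for each withheld protein, and both orientations for new candidates. Retain the promoter and backbone so that the pairs are comparable.
3. Confirm expression and assay both strains, with uninfected, reporter-only and known-substrate controls. These establish background and show that secretion dependence is detectable.
4. Label a protein positive when either fusion reproducibly exceeds background and clearly falls in the mutant. Do not average the pair, because a blocked fusion would dilute a real signal.
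5. Enter "translocation not detected" only for two expressed negatives with working controls. Record orientations and times, since the label applies only to those conditions.
6. Never copy labels between relatives, because proteins sharing a domain can favour opposite ends.
7. Count the labels that changed and tell the modellers, since existing evidence is too sparse to supply an expected miss rate.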